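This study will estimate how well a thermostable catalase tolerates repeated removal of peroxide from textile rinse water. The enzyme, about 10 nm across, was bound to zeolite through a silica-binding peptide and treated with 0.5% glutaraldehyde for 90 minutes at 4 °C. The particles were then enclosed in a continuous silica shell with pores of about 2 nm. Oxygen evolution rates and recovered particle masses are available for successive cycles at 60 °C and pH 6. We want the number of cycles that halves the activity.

We first considered whether declining rates could reflect enzyme leaving the support. That is a concern when peptide-bound protein sits exposed on amine-free zeolite. Its permanent retention then relies on links between proteins, and a short, cold reaction can take roughly 10% glutaraldehyde to form enough of them.

Here, the shell's pores are far narrower than the catalase. Peroxide and oxygen can pass, but an enzyme that detaches remains inside its particle. The 0.5% preparation will therefore be analysed as it stands, using a standard deactivation model.

Each rate will be corrected for the enzyme-free blank, divided by the recovered particle mass, and expressed relative to the first cycle. We will regress the natural logarithm of this relative activity on the number of cycles already completed. With slope −k, the half-life in cycles is ln(2) ÷ k. Independent preparations will be fitted separately, and their spread will provide the confidence interval.

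If the residuals show curvature, we will interpolate the halfway point from the observed curve. The decline will be reported as loss of catalytic performance within the particles.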